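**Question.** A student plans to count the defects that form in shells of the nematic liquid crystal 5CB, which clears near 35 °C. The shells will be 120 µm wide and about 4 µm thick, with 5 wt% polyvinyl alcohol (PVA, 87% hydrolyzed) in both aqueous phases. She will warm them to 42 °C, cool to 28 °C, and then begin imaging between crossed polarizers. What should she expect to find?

**Model answer.** Any intact, tangentially anchored shell should carry defects whose charges sum to +2 on each surface. How many shells remain is less certain, because the plan rebuilds molecular order in a thin film that depends on an adsorbed coating. A disordered liquid may accept parts of that coating which the ordered liquid then rejects, briefly exposing the interface.

Here those parts would be PVA's residual acetate groups, and the exposure would come before imaging starts. If thinner shells broke preferentially, she could mistake the survivors' defect arrangements for those of the whole population.

This is only a suspicion for 5CB, and the mechanism is untested. It rests on short-pitch cholesteric shells, which in 5 wt% of 80–89% hydrolyzed PVA can tolerate clearing but rupture seconds after order returns. Grades of 98–99+% keep those shells whole, and largely or entirely abolish their anchoring change near clearing.

She needs the round trip and has no use for that change, so she should first compare her grade with one of at least 98%, dissolved at 90–95 °C and used at 5 wt% in both phases. She should approach clearing at about 0.3 K/min, film from before cooling, and count shells before and after. If losses occur only with the 87% grade, she should collect her defect statistics with the higher one.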